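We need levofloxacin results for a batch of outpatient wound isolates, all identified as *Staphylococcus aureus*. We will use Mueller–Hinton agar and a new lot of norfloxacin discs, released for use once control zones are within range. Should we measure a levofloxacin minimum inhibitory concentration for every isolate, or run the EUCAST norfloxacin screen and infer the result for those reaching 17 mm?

A new disc lot is the usual worry, but your release check covers that.

The subtler question is whether a calibration suits the subjects it is applied to. Brightness figures from purified StayGold proteins, for example, overpredict their signal in zebrafish embryos, for reasons still unknown. A disc cutoff can similarly mislead in a species it fits poorly. *Staphylococcus pettenkoferi* typically gives about 36 mm, and probably for that reason its resistant isolates can pass at 22–25 mm.

Your isolates are *S. aureus*, in which the screen is well validated, so there is no such mismatch. Use the discs. Report zones of at least 17 mm as "susceptible, increased exposure" for levofloxacin, including those in the low twenties, and handle screen-positive isolates by your normal procedure.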